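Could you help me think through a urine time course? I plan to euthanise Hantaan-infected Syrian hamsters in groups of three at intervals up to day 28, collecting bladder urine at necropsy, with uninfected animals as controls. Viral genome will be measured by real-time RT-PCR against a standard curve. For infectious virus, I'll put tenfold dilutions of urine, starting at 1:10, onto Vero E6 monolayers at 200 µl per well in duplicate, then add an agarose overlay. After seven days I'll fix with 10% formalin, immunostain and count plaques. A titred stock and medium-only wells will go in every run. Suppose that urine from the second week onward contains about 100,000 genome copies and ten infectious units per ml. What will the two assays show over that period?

RT-PCR will be consistently positive, but most plaque assays will be negative, with occasional single plaques, even though the urine is infectious.

The genome concentration is 100 copies per µl, comfortably detectable after ordinary extraction. However, duplicate wells at 1:10 test only 40 µl of urine in total, containing 0.4 infectious units on average. About two-thirds of samples will therefore give no plaques, and a single plaque would read as 25 PFU/ml. Your titred stock will work normally and won't reveal this limitation.

Report negatives as below 25 PFU/ml. To detect shedding this low, culture more urine, with blind passage and immunostaining, or use a sensitive animal bioassay.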